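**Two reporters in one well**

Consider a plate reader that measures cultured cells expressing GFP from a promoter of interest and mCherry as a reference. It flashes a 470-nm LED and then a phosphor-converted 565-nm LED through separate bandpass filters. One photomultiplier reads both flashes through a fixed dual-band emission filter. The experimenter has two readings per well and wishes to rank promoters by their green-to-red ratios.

A ratio is useful only if its denominator measures the reference alone. Although GFP scarcely absorbs at 565 nm, this kind of LED has another emission peak near 425 nm. Bandpass filters reject light over a finite range and may let it through. GFP then fluoresces during the reference flash, and the detector counts it as mCherry. Strong promoters inflate their own denominators, compressing the differences between wells. Subtracting an empty well cannot help, because the error grows with GFP abundance.

Place a 450-nm longpass in the 565-nm excitation beam, unless the existing optics are verified to block violet. No general figure exists for the leak, so read GFP-only wells with and without the added filter. A decrease larger than its ordinary transmission loss identifies contamination, and affected plates should be measured again.

Afterward, assess direct excitation of mCherry by blue light. Read purified mCherry and buffer at several flash energies, holding the ratio between LEDs at its assay value. Fit blank-subtracted F470 against F565 to obtain the slope C. Where this contribution is appreciable, report (F470 − C × F565)/F565.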